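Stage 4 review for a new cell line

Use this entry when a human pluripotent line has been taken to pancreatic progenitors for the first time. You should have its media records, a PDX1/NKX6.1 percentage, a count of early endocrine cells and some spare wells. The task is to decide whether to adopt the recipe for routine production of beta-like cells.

1. Add CDX2 to the PDX1/NKX6.1 stain. Without BMP inhibition, plentiful progenitors and few early endocrine cells can mask an intestinal program that accompanies poor yield.
2. Report the CDX2+ percentage within double-positive cells, because good cultures can express CDX2 elsewhere.
3. If it is high, test 50 ng/mL Noggin for all of stages 2–4, which can reduce overlap and improve yield.
4. Approve changes only on C-peptide+/NKX6.1+ output beside the original recipe. Brief early LDN193189 also lowers CDX2 without that benefit, and Noggin's support comes from few lines.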